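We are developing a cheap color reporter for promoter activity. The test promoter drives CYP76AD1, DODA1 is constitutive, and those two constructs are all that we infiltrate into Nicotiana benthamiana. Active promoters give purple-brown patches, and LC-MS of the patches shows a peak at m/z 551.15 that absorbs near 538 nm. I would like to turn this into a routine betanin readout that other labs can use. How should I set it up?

Betanin and gomphrenin I both give m/z 551.15 and absorb near 538 nm, but they can be separated by retention time. With no glucosyltransferase in your reporter, expect mainly gomphrenin I, probably because a leaf enzyme glucosylates betanidin at position 6 instead of 5. An integration window set on betanin could therefore miss most of your signal.

Get both standards before fixing that window. Gomphrenin I can be isolated from Gomphrena globosa flowers, and beetroot extract locates betanin and isobetanin. Run them beside your patches on C18, starting with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, and make sure they separate. Then add each standard to its own portion of extract. The right one enlarges your peak without splitting it.

Include untreated leaf and a patch given a 5-O-glucosyltransferase as well, which should make betanin. Check several leaves and harvest days, since the evidence for gomphrenin I is limited and proportions vary. If the readout must be betanin, build that third gene into the reporter.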